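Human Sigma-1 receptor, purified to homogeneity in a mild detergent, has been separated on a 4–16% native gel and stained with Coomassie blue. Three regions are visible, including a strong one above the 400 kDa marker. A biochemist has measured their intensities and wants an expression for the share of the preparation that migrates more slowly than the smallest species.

Begin with what produces signal. After local baseline subtraction, the intensity of any region is I = km + b, where m is receptor mass, k is signal per unit mass, and b comes from other molecules.

On native immunoblots of heavily loaded RIPA lysate, b can account for essentially the whole top region, because the antibody detects something that is also present in knockout cells. That region must then be omitted. Here the receptor has been purified to homogeneity, so there are no other cellular proteins to contribute, and b is negligible.

It follows that I = km throughout the lane. Call the top, middle and lowest intensities T, M and L. If the species stain similarly, total receptor mass is (T + M + L)/k, and the slower species have mass (T + M)/k. Dividing cancels k, so the required share is (T + M)/(T + M + L).

Ordinary densitometry of all three regions is therefore correct. Use a dilution series to confirm linear staining. The result is a mass fraction in this detergent and does not establish subunit numbers.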